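In strand-specific sequencing, the library workflow can report the complement of the strand you captured, so strand identity inferred from generic adapter geometry can be wrong. This appears to happen with IDT xGen UDI-UMI adapters in SCAR-seq, which sequences newly replicated (nascent) DNA strands after histone immunoprecipitation. A strand swap leaves the usual partition score, a measure of histone bias between sister chromatids, with the right magnitude but the wrong sign. Histones on the leading strand are then assigned to the lagging strand, and vice versa. The adapters are a possible cause, but the sign could instead depend on which read is counted, which strand is recovered or how the pipeline labels them.

1. Define the score in terms of mapped reads. Let F and R be the signals from reads mapping to the forward and reverse genomic strands. When reads match the nascent strand, the usual score, (F − R)/(F + R), is correct. Leading-strand bias then gives negative scores left of replication initiation zones and positive scores to their right.

2. Do not take internal consistency as proof of orientation. Agreement between replicates, symmetric wild-type profiles and opposite biases of parental and new histones all survive a global sign flip. Comparing an uncharacterised mutant with replication fork direction cannot settle it either, because you do not know which strand that mutant should favour.

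3. Check the sign against a known bias. In mouse embryonic stem cells carrying the histone-binding mutation MCM2-2A, parental histones marked by H4K20me2 strongly favour the leading strand. Run this control through your own adapters and pipeline, adding no sign correction, and compare its profile with the leading-strand pattern in step 1.

4. If the control is mirrored, first try multiplying the score by −1, giving (R − F)/(R + F) in mapped reads. Apply this only to the control and samples prepared and processed the same way. It corrects a strand swap exactly, but reverses your conclusion if there was no swap. Apply it only once, because a second flip elsewhere in the pipeline cancels it.

This warning concerns these adapters in single-end SCAR-seq with KAPA Hyper Prep libraries. Whether the inversion extends to other adapters with unique molecular identifiers (UMIs), other library kits or paired-end SCAR-seq isn't established, so recheck orientation when the workflow changes. Keep the usual formula wherever it already reproduces a known bias. With xGen UDI-UMI adapters, plan for a sign flip by default, and hold off labelling strands as leading or lagging until the control has set the sign.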